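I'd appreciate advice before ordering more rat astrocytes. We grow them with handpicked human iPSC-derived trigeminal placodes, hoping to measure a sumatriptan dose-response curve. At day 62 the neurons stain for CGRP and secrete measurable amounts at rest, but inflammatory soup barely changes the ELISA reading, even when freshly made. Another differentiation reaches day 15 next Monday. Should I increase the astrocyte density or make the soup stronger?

Replate Monday's culture in its entirety, with its own flat cells, and skip the astrocytes. Those native cells appear to keep placode neurons peptidergic. After picking, astrocytes can bring back CGRP staining and resting secretion without restoring the soup response, so neither adjustment you suggest is likely to solve this.

Use Accutase to ease everything into a single-cell suspension, then distribute it over Matrigel at 200,000 total cells/cm². Feed with medium containing 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A. Let the wells stay mixed through at least day 55.

Once you have confirmed CGRP in the mature neurons, collect supernatants after 24 hours of soup or vehicle at identical forskolin concentrations. Aim for a ratio of about three or more, and include four-hour 80 mM KCl wells as a positive control. The method is not widely validated, so establish that 10 µM sumatriptan, given an hour before and during the soup, inhibits release in your line before running the full curve.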